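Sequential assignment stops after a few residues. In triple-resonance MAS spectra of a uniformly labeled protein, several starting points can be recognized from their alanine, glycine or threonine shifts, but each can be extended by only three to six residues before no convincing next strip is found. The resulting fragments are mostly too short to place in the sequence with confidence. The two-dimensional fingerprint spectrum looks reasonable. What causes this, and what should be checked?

The likeliest cause is inadequate sensitivity in the weakest linking experiments. If one link in five is missing, fragments average only five residues, however good the fingerprint looks. Count the peaks in each 3D against the number expected. If hCANH is nearly complete but its sequential partner or the CB experiments are sparse, reoptimize the carbon transfers and record those for longer.

If the peaks are present but do not match, compare isolated signals across spectra. A constant offset calls for rereferencing, while residue-specific differences suggest changed temperature or hydration and may require repeating a pair back to back. If several strips match equally well, the problem is overlap, so match CA, CB and CO together. Near 30 kDa, even that can fail despite sharp lines, probably because overlapping amides obscure which carbons belong together. If sensitivity allows, add either a 4D pair that ties CA to CO (hCOCANH and hCACONH) or an amide-to-amide 3D pair that bypasses carbon matching (hNcocaNH and hNcacoNH).

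If hCANH is also incomplete, the gaps probably belong to the sample. Prolines always interrupt an amide walk, and mobile residues vanish from cross-polarization spectra, although cooling or INEPT transfers may recover them. In deuterated protein, protected amides may never have back-exchanged, which calls for refolding or a protonated sample.

Keep the existing fragments, extend them in both directions, and give all the peak lists to FLYA, since fragments that are ambiguous alone can often be placed jointly. Residue-selective labeling can anchor what remains.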